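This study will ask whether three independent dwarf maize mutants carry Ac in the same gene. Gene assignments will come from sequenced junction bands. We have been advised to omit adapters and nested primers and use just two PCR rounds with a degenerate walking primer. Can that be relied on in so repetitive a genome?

Yes. It yields true Ac junctions without walker-only products taking over, although the fraction of insertions recovered is unknown.

The outward Ac primer will share a 19-base tail with walkers ending in ten degenerate bases and a six-base palindrome. Twenty linear cycles annealing at 72°C and two at 60°C will precede 25-fold dilution and 26 tail-primer cycles. Once single-primer controls lack bands, we will sequence candidates through Ac into the flank.

Mutants without a candidate will remain unresolved. Any gene hit in all three will advance to cosegregation testing.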